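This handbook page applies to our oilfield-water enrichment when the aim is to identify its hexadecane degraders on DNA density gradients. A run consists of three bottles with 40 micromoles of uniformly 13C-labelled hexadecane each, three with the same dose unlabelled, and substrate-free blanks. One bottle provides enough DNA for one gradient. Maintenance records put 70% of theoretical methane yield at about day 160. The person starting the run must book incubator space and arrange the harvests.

1. Book 320 days. Labelled hexadecane cultures can trail by a month or two despite the small kinetic isotope effect, so stopping everything on day 160 risks scant heavy DNA and mismatched communities.
2. Follow methane wherever possible, and harvest each treatment when it reaches 70%, because conversion indicates growth stage. At 12.25 moles per mole, full yield is 490 micromoles, making the target 343 above the blank.
3. If nobody can monitor, take single controls on days 144, 160 and 184, and single labelled bottles on days 168, 224 and 272. This sacrifices same-day replication, but the later, wider series covers anything from no delay to a long one.
4. Measure methane before opening each bottle, and pair treatments by conversion regardless of age, so that like stages are compared.
5. Accept candidates only if they are enriched in heavy fractions relative to the paired control. Treat plateau bottles cautiously, because cross-feeders acquire label too.
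6. Log the labelled timings and use them for future bookings. The delay is unexplained and sparsely documented, so these dates are provisional.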